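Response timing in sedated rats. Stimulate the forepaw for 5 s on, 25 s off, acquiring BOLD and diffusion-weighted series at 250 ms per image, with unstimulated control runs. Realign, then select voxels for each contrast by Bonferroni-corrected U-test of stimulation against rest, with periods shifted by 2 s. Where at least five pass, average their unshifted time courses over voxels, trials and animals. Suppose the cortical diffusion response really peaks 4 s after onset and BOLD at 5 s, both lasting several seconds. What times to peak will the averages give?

Your 2 s shift could favour late-responding voxels, so it is worth checking where the selection window falls. It runs from 2 to 7 s after onset, and responses lasting several seconds and peaking at 4 or 5 s both sit well inside it. To move either peak by a second, selection would have to discard a substantial population with quite different timing, which nothing here suggests. Because you average the unshifted traces, the delay itself is not added to the result.

Selecting and averaging the same data also retains noise that happens to be favourable, particularly in the weaker diffusion signal. That can inflate amplitude, but the inflation is spread across the window rather than concentrated at one time. Bonferroni correction and the five-voxel minimum limit purely spurious selections, and applying the same selection to your unstimulated runs will show whether temporally correlated noise is getting through.

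You should see the diffusion average peak at about 4 s and BOLD at about 5 s after stimulus onset, with diffusion leading by roughly 1 s. That gap spans four images, so your sampling is adequate, although noise on broad peaks may move each estimate by a frame or two.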